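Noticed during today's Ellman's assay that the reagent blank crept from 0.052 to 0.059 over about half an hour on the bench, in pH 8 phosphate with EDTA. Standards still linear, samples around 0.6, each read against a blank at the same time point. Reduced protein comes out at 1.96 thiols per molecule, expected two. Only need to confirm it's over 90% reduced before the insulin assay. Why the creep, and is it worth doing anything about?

The creep is almost certainly slow hydrolysis of DTNB, which is normal at pH 8 and releases the same yellow TNB that thiols do. EDTA suppresses metal-catalysed thiol oxidation but doesn't stop hydrolysis.

It isn't worth doing anything about. The drift of 0.007 is about 1% of your sample signal, and your time-matched blanks already subtract it. At 1.96 thiols out of two, the protein is about 98% reduced, comfortably above your cutoff.

Go ahead with the insulin assay, keeping the protein capped on ice and using it the same day so that it has little chance to reoxidise.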